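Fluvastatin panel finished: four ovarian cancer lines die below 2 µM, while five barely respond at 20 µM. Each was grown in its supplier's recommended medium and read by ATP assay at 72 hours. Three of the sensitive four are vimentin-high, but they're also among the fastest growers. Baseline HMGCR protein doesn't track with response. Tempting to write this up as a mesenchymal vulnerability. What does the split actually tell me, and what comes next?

The split shows a greater than tenfold difference in response under these conditions, but mesenchymal state is confounded with growth rate and medium. Your hypothesis has published precedent, though nine lines cannot separate those explanations. Baseline HMGCR excludes little, since its induction after treatment may matter more.

I would work in this order:

1. Adapt the lines to one medium and serum lot, then repeat at 0.03 to 30 µM. Count live and dead cells at dosing, 72 hours and after at least two control doublings, and calculate growth rate corrected (GR) metrics. ATP alone cannot distinguish arrest from death. If the split disappears, medium or proliferation probably explained it.
2. Test rescue with 200 µM mevalonate and, separately, 10 µM geranylgeraniol, to establish on-target killing and implicate geranylgeranylation.
3. Measure unprenylated RAP1A and HMGCR and HMGCS1 induction at 24 hours. Resistant lines with blocked prenylation tolerate the insult, while intact prenylation suggests feedback compensation or poor drug exposure.
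4. Score E-cadherin, ZEB1 and vimentin, and add slow mesenchymal and fast epithelial lines. Your sensitive line without high vimentin is especially informative.
5. Induce ZEB1 or SNAIL in a resistant epithelial line and retest.

If changing cell state shifts growth-corrected sensitivity, you can argue for a mesenchymal vulnerability. Until then, report differential fluvastatin sensitivity with a possible link to vimentin.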